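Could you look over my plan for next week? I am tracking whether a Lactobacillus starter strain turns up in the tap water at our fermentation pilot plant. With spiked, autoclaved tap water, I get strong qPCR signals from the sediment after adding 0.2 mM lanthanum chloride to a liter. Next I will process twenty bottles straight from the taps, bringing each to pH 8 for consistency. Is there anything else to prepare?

Yes, weigh out 1.68 g of sodium bicarbonate per liter (20 mM) and dissolve it before the lanthanum goes in. Your autoclaved runs may mislead you, since untreated tap water can give no enrichment whatsoever. Drop the pH adjustment, which will not prevent this.

How much bicarbonate helps depends on the species, and I cannot promise a figure for yours. Spike fresh water and try replicates with 0, 10 and 20 mM. Retain the bottom tenth and measure total copies in both layers. You want over 60% in the bottom, whereas about 10% means nothing was concentrated.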